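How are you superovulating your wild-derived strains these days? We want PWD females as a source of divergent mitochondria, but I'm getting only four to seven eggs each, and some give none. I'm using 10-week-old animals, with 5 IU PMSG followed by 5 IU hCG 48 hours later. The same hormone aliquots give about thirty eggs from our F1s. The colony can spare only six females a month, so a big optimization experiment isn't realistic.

My first change would be to use females at three to four weeks old. Your F1s show that the hormones work, and wild-derived strains often respond poorly, particularly as cycling adults. I can't give you a proven PWD optimum, but age and inhibin antiserum are the two best bets.

I'd give the juveniles inhibin antiserum plus PMSG, sold as CARD HyperOva, at 0.1 to 0.2 ml intraperitoneally, followed by 5 to 7.5 IU hCG 48 hours later, and collect at 14 to 16 hours. Blocking inhibin raises the female's own FSH and has improved yields in several wild-derived strains, although the benefit varies by subspecies. Simply raising PMSG is less likely to help.

With six females a month, put three juveniles on HyperOva and three on your current regimen, and pursue only a large difference. Check the ovaries at collection. Many large, unruptured follicles suggest failed or late ovulation, so try 7.5 to 10 IU hCG and collect a couple of hours later. Small, quiet ovaries point to poor priming, which favours the antiserum. If only adults are available, synchronize them with 2 mg progesterone subcutaneously once daily for two days, then start priming two to three days later.

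Don't discard the ovaries, especially from females that give nothing. Puncture the antral follicles and mature the germinal vesicle oocytes for 14 to 16 hours, which may add several usable eggs per animal.

If yields stay low and you need only the mitochondria, cross PWD females to B6 males. All the daughters carry PWD mtDNA and should be better egg donors, and backcrossing through females gives you a renewable line. F1 sons from this cross are sterile, but the daughters are fertile. I'd set up that cross now with two females, and also check the availability of the existing conplastic strain, C57BL/6J-mtPWD.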